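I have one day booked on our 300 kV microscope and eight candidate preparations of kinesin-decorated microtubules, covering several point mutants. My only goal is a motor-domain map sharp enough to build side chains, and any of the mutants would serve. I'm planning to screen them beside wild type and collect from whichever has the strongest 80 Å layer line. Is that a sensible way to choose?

It is. A weak line can mislead you when the question is how much motor is bound, because plentiful but disordered heads also give little signal. You need a sharp motor map, however, and sparse binding and disorder both work against that. Telling them apart would not change your choice.

Compare spectra from similar lengths of microtubule at similar defocus, and check for thin ice and plenty of intact filaments. Record the others simply as having weaker lines, and collect from the usable grid with the strongest, sharpest one.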